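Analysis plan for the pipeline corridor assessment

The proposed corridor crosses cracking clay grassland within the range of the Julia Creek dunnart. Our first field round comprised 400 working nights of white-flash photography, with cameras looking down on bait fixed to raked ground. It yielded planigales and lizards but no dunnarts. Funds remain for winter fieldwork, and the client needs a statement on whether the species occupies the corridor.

Use the remaining funds for box trapping, and treat the first round as inconclusive. Cameras arranged this way can photograph planigales freely yet detect resident Julia Creek dunnarts only about a tenth as often as traps do.

Evaluate each round with P = 1 − (1 − p)^n, where n is working effort and p is this species' nightly detection rate with that method at occupied sites. Provisionally use 0.0005 for cameras and 0.005 for traps. The first round then had under a 20% chance of success. These values are thinly supported and other groups' results are mixed, so check them on an occupied grid, removing camera bait during trapping.

Set effort using n = ln(1 − C)/ln(1 − p). For C = 0.99, allow roughly 900 trap-nights as a minimum, divided among sites and sessions because animals are patchy. Log traps filled by other species, since limited observations suggest that cameras may do better during rat plagues.

Accompany any final non-detection with P and its range from Poisson limits on the reference count.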